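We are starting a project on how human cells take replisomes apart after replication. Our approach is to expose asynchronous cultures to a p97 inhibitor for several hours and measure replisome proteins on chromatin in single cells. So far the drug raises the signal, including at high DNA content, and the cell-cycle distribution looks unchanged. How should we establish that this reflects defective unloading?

Begin by testing whether treated cells move through S phase. A distribution tells you where cells are, and it will look the same if all of them stop where they stand. Several hours without p97 activity appears to come close to that. Since stalled forks keep proteins such as CDC45, you could credit unloading failure with signal from unfinished replication.

Run the following alongside your assay, adjusting the settings to your line.

1. Use a pilot to learn how long vehicle cells need to finish S phase.
2. Before any inhibitor goes in, supply 10 µM EdU for 20–30 minutes, then take a time-zero sample. The order is essential, because labelling afterwards reports only current synthesis.
3. Rinse away the label and start drug and vehicle treatments.
4. Sample halfway through, at your usual endpoint and at the time your pilot identified.
5. Stain every sample for EdU, DNA and phospho-histone H3.
6. Take the mean DNA signal of undivided EdU-positive cells, subtract the G1 peak, and divide by the distance between the G1 and G2 peaks. This value begins near 0.5 and nears 1 as replication ends. Compare its increase between treatments, together with the proportions of labelled cells that reach 4N or reappear in G1.
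7. Score mitotic cells, and assess synthesis in separate dishes pulsed just before harvest. Both are likely to drop.
8. Review any G2 gate based on CENPF or nuclear size, as treated G2 nuclei are dimmer and smaller.

Interpret the result only if the vehicle cohort advanced. Equal progress with normal synthesis lets you read extra G2 signal as support for defective unloading. Slower progress leaves a possible mixture of stalled and terminated replisomes, even within one DNA-content gate. For independent confirmation, deplete LRR1 or UBXN7, which can cause retention while sparing synthesis.

The evidence is limited to cultured human lines, and stalling beyond S phase rests on markers, so run this at the dose you actually use.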